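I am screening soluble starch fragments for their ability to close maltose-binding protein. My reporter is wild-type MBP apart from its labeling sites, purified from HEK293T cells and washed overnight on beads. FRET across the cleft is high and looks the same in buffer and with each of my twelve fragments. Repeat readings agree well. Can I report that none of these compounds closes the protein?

Best answer: That report could call real binders inactive, because a reporter that starts closed cannot close further. Wild-type MBP from these cells can retain an endogenous ligand, possibly glycogen, through long washes and even ion exchange. How easily maltose washes off tells you little about that ligand.

The explanation rests on sparse evidence, so test it. Run maltose as a positive control, and also label a pair behind the hinge. If both pairs match the closed structure and ignore maltose, suspect an occupied pocket before changing dyes.

Then introduce W340A to loosen binding. This moves the maltose Kd from roughly 2 µM to 280 µM, so raise your positive control to 10 mM. By [L]/(Kd + [L]), that fills 97% of sites, while 1 mM fills just 78%. Begin screening only when maltose drives cleft FRET up and hinge FRET down, saturably and by about the predicted amounts.

Mutant affinities will not be wild-type affinities. If you need the latter, try bacterial expression or unfolding and refolding, and demand the same control response.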